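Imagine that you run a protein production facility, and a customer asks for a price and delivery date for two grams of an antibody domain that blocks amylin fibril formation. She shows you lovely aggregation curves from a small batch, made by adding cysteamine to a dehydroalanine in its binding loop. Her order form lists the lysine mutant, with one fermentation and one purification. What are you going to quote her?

Those curves came from protein whose alpha carbon was flattened at one position and then rebuilt, giving a mixture of D and L forms. Your fermenter will make only L. Perhaps her activity comes from D, or perhaps the reactions nudged the loop into another shape. Nobody has settled that, or how commonly it matters. But you could deliver two flawless grams that work no better than her original antibody, or worse.

So quote for expressing the cysteine precursor and modifying it. At small scale, you treat reduced, desalted protein at 75–100 μM with 500 equivalents of 2,5-dibromohexanediamide for five hours at pH 8 and 37°C. Then you add 500–1,000 equivalents of cysteamine for about an hour, following both steps by LC-MS. Include an activity assay for every scaled batch, because mass cannot tell you the epimer ratio.

Offer the cheaper route only after a pilot. Titrate her parent, her adduct, the lysine mutant and that mutant given the same chemical treatment, all together. If plain lysine matches the adduct's dose response and mechanism, you can lower the price.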